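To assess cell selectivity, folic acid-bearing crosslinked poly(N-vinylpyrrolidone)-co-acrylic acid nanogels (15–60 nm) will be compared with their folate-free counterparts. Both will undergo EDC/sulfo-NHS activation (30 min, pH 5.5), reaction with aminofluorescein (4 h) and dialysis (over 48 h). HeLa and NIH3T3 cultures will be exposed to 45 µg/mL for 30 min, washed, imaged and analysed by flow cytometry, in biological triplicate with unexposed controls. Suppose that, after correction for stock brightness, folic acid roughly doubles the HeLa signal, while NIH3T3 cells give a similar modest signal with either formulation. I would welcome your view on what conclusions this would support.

Your cytometer will report fluorescein associated with each cell, whether it sits on the surface or inside, so I would first ask whether anything besides nanogel could produce this pattern. Leftover dye is a candidate, but 48 hours of dialysis should remove most of it, and unreacted aminofluorescein is only weakly fluorescent. To explain the result, a contaminant would have to favour both the folate preparation and HeLa cells. Dye coupled to residual free folate could do so, but it too should largely dialyse away. Folate itself contributes essentially nothing under 488 nm excitation.

Fluorescein also dims in acidic endosomes, which your stock correction cannot capture. Differences in acidity or size between the cell lines should largely cancel when you compare formulations within each line. If folate sends more particles into acidic compartments, you would underestimate its benefit. This makes the doubling an approximate measure of particle amount, but is unlikely to have created it.

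Now suppose there were no folate recognition at all. You would expect similar signals from both formulations in each line or, if conjugation simply made the particles stickier, an increase in both lines. A change in charge or size that only HeLa cells respond to is possible, but it is a less economical explanation, given that HeLa cells express folate receptor and NIH3T3 cells have very little.

Your result would therefore support the conclusion that folic acid roughly doubles nanogel association with HeLa cells without a detectable gain in NIH3T3, improving selectivity between these lines about twofold under these conditions. That is consistent with folate receptor targeting on top of modest nonspecific association. To state that the receptor is responsible, show that excess free folate removes the gain, and to claim internalisation, use confocal sections or surface quenching. Two lines from different species would not establish selectivity for tumours in general.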